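Dear colleague,

Cells that have just been manhandled often fail at things they normally do well. Muscle precursors given DNA with the polymer GenJet while in suspension form few fibres, possibly because detachment and concentrated polymer stress them. Treated as an attached layer, the same cells do much better.

Similarly, T cells from the mouse brain's outer membrane reportedly survive chemical stimulation poorly if the tissue is digested first, perhaps because digestion weakens them. Both procedures make a demand directly after a disruption. Now to your proposal.

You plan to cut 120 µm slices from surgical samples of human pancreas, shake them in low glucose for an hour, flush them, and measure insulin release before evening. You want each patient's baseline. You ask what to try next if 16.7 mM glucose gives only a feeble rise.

Your challenge also follows hard on a disruption, when cells may have little to give. Cutting is your detachment or digestion, and secretion is the demanding task. You could label a healthy patient a poor responder.

Those other methods avoid or postpone the damage, but you must cut first, so let it subside. Cutting blunts the glucose response temporarily, probably through stress, and a few hours in buffer don't appear sufficient. Take your baseline after about 24 hours of well-oxygenated culture. Use gas-permeable dishes at 30 °C, with no more than three slices per millilitre of medium containing protease inhibitors, and feed them every 8–12 hours.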